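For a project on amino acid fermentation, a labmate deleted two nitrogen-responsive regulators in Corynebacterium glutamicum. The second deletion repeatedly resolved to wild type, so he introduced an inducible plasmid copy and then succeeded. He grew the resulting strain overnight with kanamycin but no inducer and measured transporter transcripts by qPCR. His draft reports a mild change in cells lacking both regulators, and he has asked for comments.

The draft has not shown that both regulators are absent. Basal expression could explain the mild effect, and kanamycin or plasmid carriage could distort it. A true null may be within reach, since biased resolution can hide a healthy mutant.

I would bank the strain and dilute several cultures a thousandfold daily in rich broth without kanamycin or inducer. Screen colonies from each of several passages for kanamycin sensitivity and keep the first found. Verify both deletions and plasmid loss by PCR, including an amplicon inside the supplied gene.

Sequence the ancestor and the strain before and after curing, because sibling clones share construction mutations. For any additional damaged gene, restore it, confirm expression and look for reduced growth, which suggests suppression. Also inactivate it alone in the ancestor and check the transporters.

Repeat the qPCR with growth curves, using plasmid-free wild type, singles and double without additives. Precedent is sparse, so this pair needs its own test. Depletion, with residual protein measured, remains appropriate if the plasmid persists only in the double, or cured cells are very sick or require suppressors.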